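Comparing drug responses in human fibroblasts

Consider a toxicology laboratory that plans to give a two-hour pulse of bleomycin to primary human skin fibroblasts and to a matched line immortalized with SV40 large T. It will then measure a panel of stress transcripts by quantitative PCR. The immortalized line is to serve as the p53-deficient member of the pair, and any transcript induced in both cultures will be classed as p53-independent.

Large T alone cannot justify that classification. Mouse fibroblasts carrying it still induce p21 and other p53 targets, and stop proliferating, when TRF2 deletion uncaps their telomeres. Briefly damaged human cells could respond or stay silent, so measure them. Confirm that bleomycin caused damage and, while it is present, assay CDKN1A, MDM2 and GDF15 in triplicate against untreated cells. If all three stay flat, pursue questions about the p53 response in the primary culture. If they rise together, stop using the immortalized line as the p53-deficient comparator.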